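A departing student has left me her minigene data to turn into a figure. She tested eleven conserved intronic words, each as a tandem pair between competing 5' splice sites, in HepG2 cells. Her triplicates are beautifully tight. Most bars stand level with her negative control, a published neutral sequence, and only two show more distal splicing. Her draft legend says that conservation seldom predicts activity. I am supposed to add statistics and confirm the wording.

What do I actually know about that control bar? Its small error says the measurement repeats well, but the sequence could still be active. If its designers avoided only exonic enhancers and silencers, it may include an intronic motif that suppresses the proximal site. The level bars could then be suppressors of similar strength, which would overturn her legend.

I will search the control and its junctions against both exonic sets and every member of the conserved intronic families. Whatever turns up, I want six to nine unrelated, screened controls of matching length, run in triplicate alongside her constructs. Searches cannot catch every active sequence, and only measurement will reveal the bias in HepG2.

Using distal / (distal + proximal), I will reassign controls whose shifts agree with a motif match, state that in the legend, and leave unexplained outliers showing. Then come t tests at p below 0.01, first against the remaining controls' average and next against the most suppressive of them. The figure will show their spread. Meanwhile, the legend should call the level bars unresolved.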